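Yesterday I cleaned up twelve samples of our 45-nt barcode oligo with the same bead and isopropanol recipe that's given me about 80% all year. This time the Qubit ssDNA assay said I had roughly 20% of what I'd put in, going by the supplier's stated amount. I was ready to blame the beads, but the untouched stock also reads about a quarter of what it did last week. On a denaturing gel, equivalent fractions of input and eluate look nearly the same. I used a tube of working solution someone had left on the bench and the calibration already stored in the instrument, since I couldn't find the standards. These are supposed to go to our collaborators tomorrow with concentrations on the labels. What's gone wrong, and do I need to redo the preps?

You almost certainly don't need to redo them. The untouched stock dropped fourfold too, which puts your recovery near the usual 80%, and the gel agrees. The likely culprit is old or incorrect working solution, combined with a calibration that didn't match it.

1. Make fresh ssDNA working solution and calibrate with borrowed or new ssDNA standards.
2. Check that the stock reads as it did last week.
3. Reread all twelve and label with those values, rather than multiplying yesterday's by four.

If you can't get standards today, use A260 with the oligo's extinction coefficient, after clearing any beads on the magnet. For samples too dilute for that, read raw fluorescence against a dilution series of your stock in fresh working solution. Tell your collaborators which method you used.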